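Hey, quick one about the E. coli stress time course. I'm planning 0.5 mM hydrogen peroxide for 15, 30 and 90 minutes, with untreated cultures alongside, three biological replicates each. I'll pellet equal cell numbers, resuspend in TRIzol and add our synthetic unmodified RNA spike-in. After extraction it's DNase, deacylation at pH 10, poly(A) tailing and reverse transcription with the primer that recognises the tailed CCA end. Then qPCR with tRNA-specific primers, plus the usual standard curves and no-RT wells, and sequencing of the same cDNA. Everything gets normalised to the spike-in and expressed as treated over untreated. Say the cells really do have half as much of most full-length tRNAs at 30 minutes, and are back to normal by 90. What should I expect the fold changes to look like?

Your spike-in is unmodified, so it will reverse transcribe more efficiently than many real tRNAs. That distorts absolute amounts, but cancels in treated over untreated provided each tRNA is copied equally well in both conditions.

Peroxide could break that assumption by creating lesions that stop reverse transcriptase, which the spike-in would never experience. To mimic a twofold loss, though, it would have to block half the molecules, requiring roughly one new blocking lesion per hundred nucleotides. That is far beyond the likely damage from 0.5 mM peroxide, which E. coli actively clears. Sulfur-containing bases are more vulnerable, but oxidising them doesn't necessarily block copying, and any effect should be confined to particular tRNAs. Changed stop positions in your sequencing could flag those.

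The spike-in also can't correct for incomplete release from cells, since it is already in solution. However, small RNAs extract readily into TRIzol, and this mild treatment is unlikely to change their release twofold. Differences in charging shouldn't bias tailing either, because you deacylate both samples first.

I'd therefore expect fold changes near 0.5 (log2 of −1) for most tRNAs at 30 minutes, about one qPCR cycle later after spike-in correction, returning to around 1 at 90 minutes. Your premise doesn't fix the 15-minute value. Sequencing should broadly agree, with a few tRNA-specific exceptions, because equal cell numbers and spike-in normalisation preserve a global drop that scaling to total tRNA reads would hide.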